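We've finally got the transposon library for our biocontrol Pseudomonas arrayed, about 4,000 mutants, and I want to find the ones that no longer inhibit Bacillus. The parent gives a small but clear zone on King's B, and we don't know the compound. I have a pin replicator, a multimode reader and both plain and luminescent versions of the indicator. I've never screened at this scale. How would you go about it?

I'd use the luminescent indicator and look for wells that stay lit, since small zones are hard to score across 4,000 mutants.

Pin onto 100 µl of King's B agar in black 96-well plates (about 45), grow for 24 to 48 hours, then add 50 µl of indicator at OD600 0.02 in broth. In agar, a poorly diffusing compound can leave a glowing rim, making producers look inactive. First pilot parent, uninoculated and, ideally, non-inhibitory Pseudomonas wells, reading hourly at first, then at 24 and 48 hours. Choose a time when only the parent matches indicator-free blanks. If it never does, or competition alone darkens the wells that far, pin 48 mutants per rectangular plate and overlay with plain Bacillus instead.

Screen once, with controls on every plate. Note growth before adding indicator, because missed pins and sick mutants also read bright.

Retest candidates for zones, then sequence the insertion sites. Clustered hits should point to the compound, though expect gacS and gacA regulatory mutants too.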